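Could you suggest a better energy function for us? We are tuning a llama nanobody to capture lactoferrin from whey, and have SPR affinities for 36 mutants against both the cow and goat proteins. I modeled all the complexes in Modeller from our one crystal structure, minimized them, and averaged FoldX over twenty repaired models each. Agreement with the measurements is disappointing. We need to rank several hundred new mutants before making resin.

Keep FoldX in the running until you have tried it on differently built structures. So far you know only that it disappoints on Modeller's. A builder's recurring geometric errors can persist through minimization, repair and averaging, even from an excellent template.

1. Set aside some mutants for a final check.
2. Make about twenty Rosetta models of every complex, including the parent. Reuse your template and minimization so that only the builder differs. Spend your effort here.
3. Run FoldX, a statistical potential and MM-GBSA on both collections, preparing structures as each requires. Correlate the per-mutant means with RT ln Kd.
4. Inspect cow and goat results individually, because a builder can shift scores between antigens and distort the combined trend.
5. Check that correlation levels off as you average more models.
6. Pick the builder and score jointly, resampling mutants to judge uncertainty, then test that choice on the reserved ones.

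The gain could be substantial, but the evidence is thin and comes from conventional antibody work, so let your own comparison decide. Individual predictions will still often miss, so express a generous, varied shortlist.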